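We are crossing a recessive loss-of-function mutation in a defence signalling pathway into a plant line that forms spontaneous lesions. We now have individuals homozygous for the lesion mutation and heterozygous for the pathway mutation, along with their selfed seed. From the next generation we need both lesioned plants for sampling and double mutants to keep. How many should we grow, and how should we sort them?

First find out whether your heterozygous plants form lesions under inducing conditions. The label "recessive" describes a particular trait in a particular background, and it may not carry over. In Arabidopsis atips1, for example, losing one copy of SID2 prevents lesions, possibly because a signal falls below the threshold for cell death. If your mutation behaves similarly, assuming recessiveness will overestimate your lesioned yield threefold.

Then continue as follows.

1. Grow some selfed progeny beside the single mutants, matching light, day length and age at induction. If the lesion mutant controls respond reliably, consider suppression in heterozygotes before dismissing extra clean plants as escapes.
2. Test the lesioned and clean counts against both 3:1 and 1:3, and genotype plants from each class.
3. Calculate the lesioned fraction as p = a/4 + b/2 + c/4, where a, b and c are the lesion frequencies with zero, one and two suppressor alleles. Complete suppression gives 0.75 if recessive and 0.25 if dominant. If you must sow before you know, use 0.25.
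4. For k lesioned plants at about 97.5% confidence, choose N so that Np − 2√(Np(1−p)) is at least k. At p = 0.25, a target of 20 calls for about 120 plants. Divide N by your germination rate to get the seed number.
5. Confirm every intended double mutant by genotyping. Under dominant suppression, only one clean plant in three is homozygous, and the other two will produce some lesioned offspring. As a check, lesioned plants should carry two functional copies.

Let your own heterozygotes settle the matter. The atips1 example rests on one allele combination, and the threshold explanation is unproven. Some lesion mutants do not need salicylic acid, which SID2 helps make, and stronger induction could change the outcome. The ratios also need not apply to the salicylate-degrading NahG transgene, whose rescue can be partial.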